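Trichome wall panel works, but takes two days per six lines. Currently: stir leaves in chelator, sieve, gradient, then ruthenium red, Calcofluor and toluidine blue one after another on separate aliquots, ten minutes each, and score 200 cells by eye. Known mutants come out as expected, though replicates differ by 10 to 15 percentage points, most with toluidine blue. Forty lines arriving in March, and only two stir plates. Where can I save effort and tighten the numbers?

I'd drop toluidine blue from the first pass and score photographs. It's your noisiest stain and overlaps with ruthenium red, so save it for hits, unless a known mutant shows up only with it. When you do use it, start it first and allow an hour, checking once that the positive fraction has levelled off. Gently stirred trichomes take it up slowly, so scores at ten minutes may partly reflect handling damage.

Next, try skipping the gradient, since you can ignore debris in images. Wash on a 100 µm strainer, then stain the two aliquots in parallel, moving strainers between wells of dye and rinse for exact timing. Check this on wild type and two known mutants before March, including your subtlest.

Stagger preps so that one pair stirs while you sieve the last. If the plates still limit you, try capped flasks on an orbital shaker. Keep plant age and time in chelator fixed, because chelators can extract pectin.

Photograph at fixed settings and measure intensity per trichome with a Fiji macro, or score blind if the phenotype is a pattern. With 200 cells, sampling alone can separate replicates by up to about ten points, so some of your spread is expected. Staining one prep in triplicate will show whether the rest arises before or after isolation.

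For March, run five batches of eight lines, each with wild type and a known mutant, and compare within batches. Then confirm hits on three independently grown preps.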